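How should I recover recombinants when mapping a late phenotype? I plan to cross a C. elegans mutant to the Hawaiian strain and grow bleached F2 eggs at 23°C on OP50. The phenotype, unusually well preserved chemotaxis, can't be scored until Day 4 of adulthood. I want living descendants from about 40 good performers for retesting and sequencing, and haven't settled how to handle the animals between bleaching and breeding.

Best answer: You only learn which individuals you want once they are nearly past breeding. Whenever a trait shows up that late, the useful sample is the fraction that can still reproduce, however many you score. Your hermaphrodites will have spent most of their self-sperm, so simply plating 40 would leave you with too few families and a wider mapping interval.

Young males supply the missing sperm. What you couldn't work out from first principles is that a day on FUdR as adulthood begins, followed by removal, can raise the yield above that of mating alone. People avoid the drug because it stops eggs hatching, and nobody knows why a pulse helps. The evidence is slim, so measure the gain in your mixed background.

Start the eggs on drug-free plates and move the worms to 25 µM FUdR at 48 hours after bleaching. At 72 hours, wash them onto seeded plates without it. Don't leave them on as you would for a lifespan assay. Score at 144 hours without azide, then give each chosen animal Day 1 males. Using males of the original mutant strain keeps a recessive mutation homozygous, though your mapping must allow for their chromosomes.

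Rehearse this with pulsed and untreated animals, both mated and unmated, counting viable offspring and fertile mothers. Divide 40 by the fertile fraction in the pulsed, mated group to find how many to pick.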